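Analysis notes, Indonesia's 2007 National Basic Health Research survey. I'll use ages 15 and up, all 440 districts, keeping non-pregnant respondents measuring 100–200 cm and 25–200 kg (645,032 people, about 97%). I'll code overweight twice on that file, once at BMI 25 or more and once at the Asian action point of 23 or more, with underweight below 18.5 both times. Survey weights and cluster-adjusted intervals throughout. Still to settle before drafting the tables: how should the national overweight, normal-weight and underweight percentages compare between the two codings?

The file includes 15- to 19-year-olds, who would usually be classified by BMI-for-age. Adult cut-offs will label some normally growing teenagers underweight and miss some overweight ones. That deserves a table footnote, but the same teenagers appear in both codings with the same BMIs and survey weights, so it cannot alter how the codings relate. The same goes for the height and weight limits, which remove the same 3% or so each time.

Only one boundary moves. Everyone with a BMI of at least 23 but below 25 changes from normal weight to overweight, and nobody else changes category.

Underweight will therefore be identical in both codings, including its confidence interval. Overweight will be higher at the cut-off of 23, by exactly the weighted percentage in the 23 to under-25 band. Normal weight will be lower by the same number of percentage points, as its range narrows from 18.5 to under 25 down to 18.5 to under 23. Each set will sum to 100%, apart from rounding.

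The shift should be substantial, because that band lies near the crowded middle of the distribution. As a rough guess, it will hold 10–20% of respondents, but the file will supply the actual figure. No significance test between codings is needed, since the difference is a reclassification of the same people. For an interval on the shift, estimate the proportion in that band directly using the survey design.

For the tables, show four bands (below 18.5, 18.5 to under 23, 23 to under 25, and 25 or more), followed by both overweight totals. Categorise on unrounded BMI. If underweight differs between runs, or the overweight gain fails to match the normal-weight loss, there is a coding error.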